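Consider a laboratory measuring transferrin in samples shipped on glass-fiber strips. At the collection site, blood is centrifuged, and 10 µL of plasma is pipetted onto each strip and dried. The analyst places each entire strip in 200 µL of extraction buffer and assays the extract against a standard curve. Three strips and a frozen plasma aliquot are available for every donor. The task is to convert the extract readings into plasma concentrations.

An ordinary dilution calculation is appropriate. Multiply the extract concentration by the buffer volume and divide by the applied plasma volume. Here the factor is 200/10, or 20, with any further assay dilution multiplied in. Average the three strips, calculate their coefficient of variation, and compare the mean with the frozen aliquot to check extraction recovery.

Sampling position becomes important when whole blood separates by flowing along glass fiber and only part of the plasma zone is cut out. In that arrangement, the band bordering the red cells can give almost double the protein per area found farther on. Analysts then leave out the first 5 mm, extract the stretch from 5 to 20 mm, and correct shared offsets between replicates using total protein.

In the present case, a measured volume of centrifuged plasma is extracted in its entirety. There is no red-cell boundary, and however the protein spread while drying, all of it enters the tube. Trimming would only throw away part of a known volume. The analyst should therefore keep the strips intact and apply the factor of 20.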